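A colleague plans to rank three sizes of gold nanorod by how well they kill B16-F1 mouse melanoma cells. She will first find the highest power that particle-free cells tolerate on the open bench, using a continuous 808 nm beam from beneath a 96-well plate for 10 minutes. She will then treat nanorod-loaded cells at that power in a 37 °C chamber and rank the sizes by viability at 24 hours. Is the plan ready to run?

The plan needs one important change: the power search belongs inside the chamber. Certain mouse melanoma and glioma cultures keep their viability under several watts at room temperature, yet lose it at less than half that power at 37 °C, without any nanorods. Her highest tolerated bench setting could therefore kill cells in every group, making a poor rod look effective and hiding differences between sizes. Measuring the medium's temperature on the bench would not reveal the danger, as a rise of just a couple of degrees there can accompany a power that is harmful in the warm setup.

She should warm particle-free cells in the chamber and expose separate wells for 10 minutes each, from 0.5 to 2.5 W in half-watt steps. A day later, she should compare their viability with that of unexposed wells given equal chamber time. Her working power must lie below the first setting that lowers it.

I recommend ranking all three sizes at that one power, with laser-only wells on every plate.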